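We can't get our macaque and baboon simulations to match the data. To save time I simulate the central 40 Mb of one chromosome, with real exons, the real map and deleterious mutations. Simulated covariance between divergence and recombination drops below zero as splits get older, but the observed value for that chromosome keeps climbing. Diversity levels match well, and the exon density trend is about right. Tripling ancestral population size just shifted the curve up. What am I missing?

My best bet is that you're comparing a simulated interior with an observed whole chromosome. The highly recombining, GC-rich, fast-evolving ends you left out can make covariance climb even while the interior's is negative and falling, possibly because purifying selection works better with more recombination. So your simulation may be right for its region.

That reversal may not hold in macaques and baboons, but checking takes minutes: recompute the observed curve on exactly your 40 Mb, with identical windows and masks, then vary the boundaries to see whether the sign is stable. If the climb disappears, the ends drive it, so fit to the interior and report both curves.

Ancestral diversity contributes a roughly fixed amount to the covariance at older splits, which is why tripling population size only shifted it. A continuing climb needs a rate difference. If the interior still climbs, or you want to simulate the ends, consider two processes:

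1. GC-biased gene conversion is the first candidate. Polarize the observed substitutions with an outgroup and recompute covariance by class, per available ancestral base, excluding CpGs. If the climb is concentrated in AT to GC changes, add conversion bias, starting with a mean 4Nb of about 0.3 to 1, scaled by local recombination.

2. Mutation rate may rise with recombination. In that case, A/T and G/C swaps will climb too. Supply a mutation map estimated from those classes in separate primate lineages. If excluding CpGs alone removes the climb, model their higher mutability.

If neither suffices alone, fit both and test on another chromosome.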